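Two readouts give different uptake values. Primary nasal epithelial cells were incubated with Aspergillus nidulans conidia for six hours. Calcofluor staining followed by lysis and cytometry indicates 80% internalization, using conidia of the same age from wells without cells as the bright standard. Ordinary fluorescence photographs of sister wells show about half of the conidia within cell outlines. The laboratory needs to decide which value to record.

Record neither yet, because both may be too high. A photograph of one plane confuses conidia on a cell with conidia in it. The cytometry error can be larger still, since exposure to epithelium can reduce calcofluor staining of conidia that never enter. A standard grown without cells stays bright and conceals the problem.

Resolve the disagreement in three dimensions:

1. Add prelabeled conidia to fresh cultures at a fixed serum concentration.
2. After fixation, stain membranes with fluorescent wheat germ agglutinin, using 5 µg/mL for 30 minutes.
3. Acquire confocal z-stacks covering the full cell height, and require that an internal conidium sit wholly inside the boundary in cross-section.
4. Assess 100–200 cell-associated conidia per well, in three wells, on three independent occasions.
5. Divide internal conidia by internal plus surface-bound conidia, and multiply by 100.

Little is known about the size of this error in primary nasal cells. Retain cytometry only if it resolves distinct populations and tracks the stacks, including at an early time before appreciable entry.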